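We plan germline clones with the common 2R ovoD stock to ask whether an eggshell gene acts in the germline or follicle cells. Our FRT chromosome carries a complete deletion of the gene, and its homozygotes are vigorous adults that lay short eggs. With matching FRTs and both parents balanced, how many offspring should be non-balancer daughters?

**Best answer:** You are relying on a standard stock, and those can bring surprises, as when supposedly receptor-free hamster cells admit targeted particles, probably through their own receptor.

This ovoD chromosome is lethal over grainyhead alleles, probably because the insertion disrupts that gene. Those clones must instead be made over FRT GFP and identified by their nonfluorescent embryos.

Such a failure requires both chromosomes to lack the same essential function. Your homozygotes are vigorous, so your chromosome carries no recessive lethal to uncover. Expect about one-sixth non-balancer daughters. Induce FLP in the larvae, collect those females and use ovoD selection as usual.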